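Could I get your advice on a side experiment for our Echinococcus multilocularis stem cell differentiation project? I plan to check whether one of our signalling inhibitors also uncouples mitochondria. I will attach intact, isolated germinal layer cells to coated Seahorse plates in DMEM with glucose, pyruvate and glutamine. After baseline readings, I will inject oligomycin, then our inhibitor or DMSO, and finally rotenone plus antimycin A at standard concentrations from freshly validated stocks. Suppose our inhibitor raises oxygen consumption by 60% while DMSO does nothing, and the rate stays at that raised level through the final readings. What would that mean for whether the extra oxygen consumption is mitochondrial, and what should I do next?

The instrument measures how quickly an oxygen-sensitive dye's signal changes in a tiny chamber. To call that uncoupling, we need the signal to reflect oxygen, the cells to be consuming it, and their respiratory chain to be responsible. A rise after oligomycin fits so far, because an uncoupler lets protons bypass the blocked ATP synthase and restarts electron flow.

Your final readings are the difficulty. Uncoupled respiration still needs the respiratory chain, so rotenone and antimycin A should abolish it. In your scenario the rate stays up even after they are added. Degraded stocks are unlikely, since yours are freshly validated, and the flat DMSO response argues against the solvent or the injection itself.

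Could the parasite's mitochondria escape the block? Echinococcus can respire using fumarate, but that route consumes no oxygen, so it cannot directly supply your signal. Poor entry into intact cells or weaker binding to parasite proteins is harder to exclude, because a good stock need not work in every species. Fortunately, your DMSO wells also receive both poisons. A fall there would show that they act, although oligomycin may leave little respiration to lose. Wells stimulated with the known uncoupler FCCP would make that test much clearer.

When the last port fires, the poisons merely enter the medium. They must still cross the cell's membranes and bind the parasite's complexes, and electrons must have no way around them. If any of those steps fails, mitochondria keep consuming oxygen and the trace stays level. Can we take all of them for granted here?

Apparently not, although only trying it could have told us. Intact germinal layer cells can be unmoved by both poisons and yet answer an uncoupler normally. This rests on limited observation, and nobody has established which step is responsible. Your final readings may therefore say nothing about where the oxygen goes. An uncoupler has a second physical effect, however: it drains the voltage across the inner mitochondrial membrane, so less of a dye such as TMRE accumulates there.

Uncoupling remains plausible, and treating the persistent rate as non-mitochondrial risks discarding it wrongly. Skip that subtraction and calculate the rise over each well's reading just before your inhibitor. Then stain inhibitor-treated and DMSO-treated cells with TMRE, using FCCP as the positive control. A loss of fluorescence would support a mitochondrial, uncoupling effect.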